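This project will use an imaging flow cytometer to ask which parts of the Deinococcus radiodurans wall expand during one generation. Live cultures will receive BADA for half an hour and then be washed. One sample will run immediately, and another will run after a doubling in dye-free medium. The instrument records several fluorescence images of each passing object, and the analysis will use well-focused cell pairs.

The natural first analysis would equate green brightness with growth. That would overlook septa, which grow yet remain essentially unlabeled by this pulse, whatever instrument photographs them.

We will therefore counterstain membranes with Nile Red. In stage-matched pairs, we will measure one cell's green wall and red-only septum initially, then the corresponding stretches around its daughters, omitting their new septum. Lengthening of either class indicates expansion there, provided BADA stays in place. Because the pattern has little published support, we will first verify that this instrument resolves red-only septa in the initial sample.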